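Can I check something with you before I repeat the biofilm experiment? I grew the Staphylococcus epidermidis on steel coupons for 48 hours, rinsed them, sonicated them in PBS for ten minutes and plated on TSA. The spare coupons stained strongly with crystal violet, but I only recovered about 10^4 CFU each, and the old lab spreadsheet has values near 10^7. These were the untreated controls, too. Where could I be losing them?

Most likely they're still on the steel. S. epidermidis biofilm can cling through ten minutes in a sonic bath, and baths vary a lot with position and load. The quickest check is to stain a sonicated coupon beside an unsonicated one and a coupon incubated in sterile medium. If the sonicated one stays much darker than the blank, removal is the problem. Vortex for 30 to 60 seconds, sonicate for five minutes, and repeat, finishing with a vortex. Degas the bath first and suspend the tubes with their liquid below the waterline. If stain remains, scrape the coupon and process the scraper with it.

Next, they may be coming off in clumps, each giving just one colony. That is unlikely to explain three logs alone, but it can contribute. Look at a drop under the microscope, and if you see aggregates, vortex with sterile glass beads in PBS containing 0.1% Tween 80.

Sonication could also be killing them, mainly if you used a probe or the bath got hot. Plate a diluted broth culture before and after the same treatment. If the count falls, use shorter bursts and keep the tubes cool.

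Finally, there may be fewer live cells than the stain suggests, because crystal violet also binds matrix, dead cells and medium residue. The sterile coupon will reveal background staining. Refresh the medium at 24 hours, rinse by gentle dipping, and never let coupons dry before recovery. If your spares were rinsed less, plate the rinses too, and watch for flakes coming away.

Before any of this, check that the spreadsheet uses the same units and that your calculation includes both plated and recovery volumes. Plating 10 µL from 10 mL is a factor of exactly 1,000. Then I'd compare your current method with scraping plus vortexing and sonication on three coupons each before repeating the whole experiment.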